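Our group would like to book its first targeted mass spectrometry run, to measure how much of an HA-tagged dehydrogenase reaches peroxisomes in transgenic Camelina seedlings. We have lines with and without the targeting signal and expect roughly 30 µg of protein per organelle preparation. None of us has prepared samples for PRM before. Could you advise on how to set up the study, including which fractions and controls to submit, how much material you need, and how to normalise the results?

Start with a pilot on one targeted line and wild type to establish which peptides are measurable. Your 30 µg should be ample, as 10 to 20 µg per fraction usually covers digestion and repeat injections of 0.5 to 1 µg. Send us the fusion sequence so we can choose about three peptides that distinguish it from Camelina's own dehydrogenases, then order heavy-labelled standards, allowing several weeks.

For the main study, prepare three or four independent batches each of targeted, untargeted and wild-type seedlings. Submit the homogenate, post-organelle supernatant and peroxisome fraction from each. Include organelle aliquots treated with protease, with and without Triton, to distinguish import from surface binding, pooling preparations if necessary. Record every fraction's volume and protein concentration, because the calculation depends on them.

Snap-freeze samples in low-binding tubes and ship them on dry ice. Please send your buffer recipes beforehand, since Triton and Percoll need removing.

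We would normalise to the heavy standards and also measure two or three peroxisomal matrix markers, such as catalase and thiolase, plus cytosolic, plastid and mitochondrial markers. To estimate the proportion residing in peroxisomes, divide the percentage of homogenate dehydrogenase recovered in peroxisomes by the percentage of matrix marker recovered. This corrects for organelle loss and breakage, while the untargeted line sets your background.

That figure can understate import, because some HA fusions enter peroxisomes but barely accumulate, possibly through degradation or export. Whether yours does needs testing, so if the pilot value is low, compare an untagged, targeted version before concluding that targeting is poor.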